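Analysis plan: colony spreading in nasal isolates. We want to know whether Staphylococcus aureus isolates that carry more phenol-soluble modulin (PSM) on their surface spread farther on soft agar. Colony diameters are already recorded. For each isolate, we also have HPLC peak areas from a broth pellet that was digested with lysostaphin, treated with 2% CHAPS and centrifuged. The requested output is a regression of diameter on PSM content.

Remeasure the predictor before fitting anything. Cleared lysates can yield less PSM than washes of unbroken cells, possibly because released proteins or lipids carry peptide into the discarded debris. If that loss varies among isolates, it could reorder them and distort the slope.

We will vortex fresh, intact pellets in 2% CHAPS for 10 minutes, centrifuge, and quantify the supernatants by HPLC. Diameter will be regressed on this extractable surface PSM. The existing values will not be treated as totals. Because evidence across strains is lacking, we will check the loss using split pellets.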